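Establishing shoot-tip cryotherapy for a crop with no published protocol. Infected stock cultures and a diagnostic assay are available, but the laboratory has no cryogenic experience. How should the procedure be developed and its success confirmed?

Start with droplet vitrification, adapted from the closest related crop, and establish reliable regrowth before testing for pathogen removal.

1. Arrange liquid nitrogen training, ventilation, oxygen monitoring and protective equipment. Practising a published potato protocol helps separate handling faults from crop problems.
2. Find a medium that regenerates at least 80% of untreated 1 mm tips without callus.
3. Preculture tips overnight on 0.3 M sucrose, then load for 20 minutes in 2 M glycerol with 0.4 M sucrose.
4. Compare 15, 30, 45 and 60 minutes in ice-cold PVS2, using 20 frozen and 10 unfrozen tips each.
5. Plunge tips in droplets on foil into nitrogen. After an hour, transfer instantly to room-temperature 1.2 M sucrose for 20 minutes.
6. Recover in darkness for a week and count growing shoots at eight weeks. Repeatable regrowth of 30% is enough.

If unfrozen controls die, shorten exposure or try PVS3. If only frozen tips die, check warming speed, then lengthen exposure. Encapsulation dehydration is the fallback.

Regenerate about 30 separately numbered lines, alongside unfrozen tips to show what freezing adds. Assay at three months with infected and healthy controls, then after six months in vector-proof housing and after any dormancy. Release only repeatedly negative, true-to-type lines. Persistent virus suggests meristem invasion, which calls for about four weeks of thermotherapy before freezing.

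If virus persists and neither heat nor antivirals are usable, try lengthening PVS2 exposure until only 3 to 5% of frozen tips regrow, since the best time for regrowth probably also spares infected cells. This can yield occasional clean plants in potato but is uncertain elsewhere, so freeze several hundred tips and assay every regenerant.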